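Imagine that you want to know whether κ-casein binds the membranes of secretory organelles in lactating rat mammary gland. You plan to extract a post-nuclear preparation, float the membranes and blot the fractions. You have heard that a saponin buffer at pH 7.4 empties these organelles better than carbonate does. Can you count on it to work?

Yes, it clears β-casein more completely from this very material. Carbonate at pH 11.2 leaves a little behind, even if you add saponin, and the leftovers can float. A luminal protein can therefore pass both of your tests for membrane binding.

Use the whole recipe: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. Give 100 µg of protein half an hour in 250 µl, at 4°C with protease inhibitors. Spin for an hour at 110,000 g, wash, and float the membranes through sucrose. Little or no β-casein remains detectable, while some αs1-casein floats and is likely bound. Perhaps the buffer breaks up casein micelles, but that explanation is still conjecture.

What κ-casein does is for your experiment to discover. Alongside an unpermeabilised control, show that calnexin floats and that protein disulfide isomerase and, above all, β-casein are released. With those controls satisfied, score κ-casein as membrane-associated if it is enriched in the floating fractions.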